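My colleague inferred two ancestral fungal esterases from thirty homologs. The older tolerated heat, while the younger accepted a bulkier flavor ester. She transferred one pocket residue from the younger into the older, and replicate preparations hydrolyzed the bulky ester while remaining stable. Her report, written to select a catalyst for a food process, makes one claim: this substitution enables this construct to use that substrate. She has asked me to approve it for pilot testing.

Her conclusion stands. Thirty homologs would deserve scrutiny if she were identifying the mutation that changed specificity during evolution, because thin sampling can make several recent gains appear to be a single ancestral one. However, she claims only what the substitution does in a protein she has actually made. Comparing that protein with its unmodified parent establishes this directly, whenever the residue arose in fungi. A larger phylogeny would not alter the choice of catalyst. Approve the report and move on to testing under process conditions.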